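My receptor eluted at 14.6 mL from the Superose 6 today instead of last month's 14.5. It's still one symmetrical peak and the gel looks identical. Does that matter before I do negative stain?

No, go ahead with the negative stain. A 0.1 mL shift on a standard 24 mL Superose 6 is ordinary variation between runs, and a symmetrical peak with an unchanged gel is what you want to see.

For the grids, I'd do the following:

1. Take the top fraction of the peak, ideally today and without concentrating it.
2. Dilute it in SEC buffer just before use. About 0.01 to 0.02 mg/mL is a good start, with another grid at 0.05 mg/mL. If the receptor is in detergent, keep that above its CMC.
3. Apply 3 µL to a freshly glow-discharged continuous carbon grid for 30 to 60 seconds.
4. Blot from the side and touch the grid quickly to two drops of water. This matters most with phosphate, which precipitates uranyl stains, or with glycerol or detergent, which can spoil the background.
5. Touch it to one drop of 2% uranyl acetate or fresh 0.75% uranyl formate, hold it on a second for about 30 seconds, then blot and air dry.

Leave a thin film of stain at the last blot, so that you have a range of thicknesses to choose from. If the particles look damaged, try replacing the water washes with extra drops of stain.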